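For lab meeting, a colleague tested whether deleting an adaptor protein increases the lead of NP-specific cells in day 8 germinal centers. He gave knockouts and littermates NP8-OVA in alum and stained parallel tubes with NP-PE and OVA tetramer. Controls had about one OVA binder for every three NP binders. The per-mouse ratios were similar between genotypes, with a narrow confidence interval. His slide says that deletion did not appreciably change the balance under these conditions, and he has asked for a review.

A hasty negative result can mistake a lack of competitors for a lack of gene function. That happens with roughly 17 or more NP groups per OVA, when NP binders dominate so thoroughly that a further advantage scarcely registers. Staining for NP alone conceals how little competition remains.

This experiment used NP8-OVA, and the controls retained a substantial, directly measured OVA response. Had deletion strengthened NP dominance, the ratio had ample room to rise. The ordinary reading of the comparison is therefore sound, and there is no need to repeat it with a new conjugate series.

He should finish in the usual way by plotting each mouse's NP/OVA ratio and stating the genotype effect with its interval. He should also show the two frequencies, their sum and total germinal center size, because a stable ratio does not guarantee a stable response size.

The slide can stand as written. It already confines the claim to this immunization and time point, and makes no assertion about clonal diversity or later selection.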